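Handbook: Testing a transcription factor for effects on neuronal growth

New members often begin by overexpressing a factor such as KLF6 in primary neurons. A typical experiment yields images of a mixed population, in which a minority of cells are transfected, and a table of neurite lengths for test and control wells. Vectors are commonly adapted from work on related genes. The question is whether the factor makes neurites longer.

These measurements come from cells selected by a reporter, so the way that reporter is supplied can shape the answer. Joining KLF6 to 2A-mherCry can erase the bulk of its effect, while its close relative VP16-KLF7 remains effective.

1. **Leave KLF6 untagged.** Express the wildtype gene and its stop codon from CMV to preserve activity.
2. **Supply EGFP separately, using one part for every four parts test plasmid.** Nearly all green cells should receive both, so little sensitivity is sacrificed.
3. Give controls EBFP in the matching vector, with identical reporter and total DNA, to equalize the transfection burden.
4. Include neurons harvested about a week after birth, when slower growth makes gains clearer.
5. Allow two to three days, then trace βIII-tubulin in at least 200 green neurons per condition. Compare culture means across at least three litters for independent replication.
6. Stain for KLF6, because green fluorescence alone does not prove overexpression.
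7. Check unvalidated linked constructs against the untagged gene, especially after negative results. The warning rests on one configuration, and many proteins tolerate 2A.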